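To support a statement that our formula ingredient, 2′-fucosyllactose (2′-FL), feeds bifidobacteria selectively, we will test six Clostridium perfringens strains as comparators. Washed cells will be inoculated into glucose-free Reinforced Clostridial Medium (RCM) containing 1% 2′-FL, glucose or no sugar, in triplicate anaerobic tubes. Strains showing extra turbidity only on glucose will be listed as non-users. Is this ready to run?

The statement rests on negatives, all obtained under the same conditions. Such a test cannot separate an ability that is missing from one that those conditions fail to bring out. With RCM as the only base, the ingredient could look more selective than it is.

Indeed, C. perfringens can show no growth benefit from 2′-FL in RCM while consuming it in yeast-Casitone medium, for reasons not established. The glucose tubes cannot expose this, as they test none of the extra enzymes needed. Amend the draft first:

1. Run yeast-Casitone medium alongside RCM for 48 hours, each with no-sugar, glucose and uninoculated controls, and include a known user.
2. Examine all supernatants by thin-layer chromatography beside 2′-FL, lactose and fucose standards, and compare organic acids with the no-sugar tubes.
3. Where an apparent non-user carries a GH95 fucosidase, check for both a secretion signal and a fucosyllactose transporter. Either is a reason to try further media.
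4. Write "use not detected", with the conditions, only where 2′-FL stays intact across media while the known user consumes it.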